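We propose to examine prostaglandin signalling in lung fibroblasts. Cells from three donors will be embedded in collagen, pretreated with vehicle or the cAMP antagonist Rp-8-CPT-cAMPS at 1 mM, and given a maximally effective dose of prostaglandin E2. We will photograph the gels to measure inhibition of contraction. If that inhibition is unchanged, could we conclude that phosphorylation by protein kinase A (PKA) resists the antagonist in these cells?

Reviewer's comment: The inference runs from a single end result, pushed to its maximum, back to the chemistry of the entire cell. A process supplied with more signal than it needs can lose much of that signal without faltering. Stress granules, clusters of RNA and protein, offer an example. In prostate cancer cells under androgen blockade, receptor knockdown slows their assembly, but severe stress hides this, probably by overriding the receptor's contribution.

Your prostaglandin dose could act like that severe stress, keeping the gels relaxed on a fraction of normal PKA activity. You would then report resistance where phosphorylation had really fallen.

The gels alone would show only that this response persists at this dose, since reserve cannot be transferred between readouts. In vascular smooth muscle, the antagonist eliminates phosphorylation evoked by 8-Br-cAMP and removes part of that evoked by prostaglandin, yet maximal calcium suppression holds, probably through a small saturated PKA pool. I suspect a similar split in fibroblasts, but it needs checking. Please collect matched prostaglandin concentration curves for contraction and PKA-substrate phosphorylation, with and without antagonist, and include 8-Br-cAMP as a blot control. Report the maximum and the shift separately for each readout.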